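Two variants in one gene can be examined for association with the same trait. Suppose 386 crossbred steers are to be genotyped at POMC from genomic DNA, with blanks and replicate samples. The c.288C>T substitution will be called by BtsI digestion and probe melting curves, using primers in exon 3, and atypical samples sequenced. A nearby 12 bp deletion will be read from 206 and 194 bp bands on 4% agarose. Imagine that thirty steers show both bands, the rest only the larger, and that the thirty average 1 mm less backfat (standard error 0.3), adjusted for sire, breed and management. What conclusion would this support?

Your first consideration is whether the two bands represent alleles of the functional gene. Primers within one exon could also amplify a pseudogene or duplicate. However, a fixed second copy with the shorter sequence would give both bands in nearly every steer, whereas you see them in only thirty. To mislead you, an extra copy would have to be polymorphic itself or carry the deletion, and nothing here points to that. Thirty heterozygotes among 386 give an allele frequency of about 3.9%, which predicts only about 0.6 deletion homozygotes, so finding none is unsurprising. A 12 bp difference is also resolvable on 4% agarose, and sequencing a few carriers would confirm its identity.

The other consideration is what travels with the deletion. An uncommon allele can mark one family or breed, but your adjustment for sire and breed addresses the main routes to that confounding. Any remaining ancestry difference would need to be substantial to produce a whole millimetre. Close linkage is more plausible, since the deletion may sit on a single haplotype with one c.288 allele and other nearby variants. That would affect which variant is responsible while leaving the association intact.

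The difference is about 3.3 standard errors, giving p near 0.001 and a 95% interval of roughly 0.4 to 1.6 mm less backfat. It comfortably survives allowance for testing two variants.

You could therefore conclude that carrying one copy of the POMC deletion is associated with about 1 mm less backfat in these steers, after adjustment for sire, breed and management. Fitting c.288C>T alongside it would show whether the association is separate from that substitution. The result does not establish that the deletion itself causes the difference, and it says nothing about deletion homozygotes.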